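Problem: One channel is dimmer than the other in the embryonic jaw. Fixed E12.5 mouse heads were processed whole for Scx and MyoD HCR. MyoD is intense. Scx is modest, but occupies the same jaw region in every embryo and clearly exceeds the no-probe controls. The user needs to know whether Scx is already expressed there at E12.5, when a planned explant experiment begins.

The weaker signal is above background in the jaw itself, at the very age in question. Fresh-frozen sections become necessary when an empty-looking face in a whole mount is taken to mean that a weak gene has yet to switch on. This decision involves no negative, and any missed signal would only strengthen the answer. Accept the staining, record Scx as present by E12.5 in whole mount, and start the explants as planned. Unequal brightness between different transcripts and fluorophores is ordinary and needs no repair.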